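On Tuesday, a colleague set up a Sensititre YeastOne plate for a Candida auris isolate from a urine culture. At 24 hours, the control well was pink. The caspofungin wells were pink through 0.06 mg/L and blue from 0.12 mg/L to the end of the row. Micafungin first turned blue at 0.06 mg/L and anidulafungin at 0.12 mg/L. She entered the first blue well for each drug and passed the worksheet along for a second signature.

Her readings can be signed as they stand. Color becomes unreliable when C. auris leaves the entire caspofungin row pink, since inhibited wild-type cells can do that as well as resistant ones. Such a row has to be read at about 50% growth reduction against the control. This row turned blue at 0.12 mg/L and stayed blue, so the ordinary endpoint applies and 0.12 mg/L is correct. Neither micafungin nor anidulafungin exceeds 0.25 mg/L, the screening level for a possible FKS1 mutation, so these results call for no extra testing.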